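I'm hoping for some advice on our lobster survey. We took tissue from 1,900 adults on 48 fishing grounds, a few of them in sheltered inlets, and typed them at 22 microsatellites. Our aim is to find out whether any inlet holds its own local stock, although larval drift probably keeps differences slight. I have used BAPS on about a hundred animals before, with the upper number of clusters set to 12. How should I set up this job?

Plan on upper limits in the hundreds, even though you expect few stocks. BAPS uses that limit when building its initial clusters. Among 1,900 lobsters, a coarse beginning can swallow an inlet stock in run after run, giving you a convincing but false negative.

1. Run group clustering on the 48 grounds, about ten times with a limit of 30. The best log marginal likelihood is your target.
2. Keep the animals, loci and model identical, and cluster individuals with replicates. The ground-based solution is available to this search too, so scoring under the target means it has failed.
3. Push the limit through 100, 300, 500 and beyond, until scores level off at or above the target. These values are only rough guides.
4. If possible, also initialize from the ground-based solution.
5. Retain the highest scorer, compare assignments between routes, and report the limits and both scores.

If stocks mingle heavily on the grounds, the target will be easy to beat and tell you little. In that case, rely on raising the limit until improvement ends.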